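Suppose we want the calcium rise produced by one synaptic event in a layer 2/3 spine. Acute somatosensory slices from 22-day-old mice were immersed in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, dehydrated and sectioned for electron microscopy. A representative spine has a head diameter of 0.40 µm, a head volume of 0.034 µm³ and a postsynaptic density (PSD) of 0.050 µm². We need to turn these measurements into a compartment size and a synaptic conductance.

Entering those numbers directly could overstate the calcium rise about 1.8-fold, because micrographs record only the size that survives processing.

Let fixation and dehydration divide every head length by S. If shrinkage is equal in all directions, areas are divided by S² and volumes by S³. A given influx changes concentration in inverse proportion to volume, so the predicted rise is S³ times too large.

The PSD needs its own factor, P. It can hold its size while the head contracts, plausibly because protein scaffolds resist shrinkage better than watery cytoplasm. Applying S to both therefore inflates PSD area and conductance by (S/P)², or roughly 1.5-fold. A whole-tissue factor cannot supply both unknowns, so we estimate each against a near-native reference.

1. Divide tissue from the same mice between the chemical protocol and high-pressure freezing with freeze-substitution. Freeze within minutes of dissection, matching layer, resin and section orientation.
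2. Measure head area and curved PSD length in about 300 random profiles per condition. Require a PSD, an apposed vesicle-filled bouton and no mitochondria.
3. Find the multiplier k for fixed head areas that minimizes χ² against the frozen distribution. Since k scales area, S = √k. Compare PSD lengths to obtain P.
4. Confirm agreement between animals and overlap across the entire distribution. Partial overlap means one factor is inadequate.

Pending calibration, take S = 1.22, S² = 1.49, S³ = 1.81 and P = 1. Our head becomes 0.49 µm across and about 0.062 µm³ in volume, while its PSD remains 0.050 µm². Do not extend S to necks, which may be thinner in frozen tissue.

Evidence for these values is limited, laboratories disagree, and even frozen slices may have swollen during cutting. Test the factors on your own material, and solve the model with both geometries.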